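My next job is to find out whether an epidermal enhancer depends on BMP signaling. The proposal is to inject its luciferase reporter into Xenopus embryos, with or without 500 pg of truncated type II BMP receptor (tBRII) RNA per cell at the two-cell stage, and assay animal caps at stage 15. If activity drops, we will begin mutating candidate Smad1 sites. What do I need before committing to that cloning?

Ordinarily I would read a dimmer reporter as BMP dependence, but tBRII turns down Activin/Nodal signaling too. At this dose I should expect to lose around half the phospho-Smad1/5/8 and most of the phospho-Smad2. Perhaps the receptor binds Activin-pathway ligands and receptors, or perhaps the cells change fate. Either way, I could spend months mutating the wrong sites.

First, I'll reserve sibling caps from the reporter injections and blot both phospho-Smads at stage 15 against tracer-only caps. Not every lab sees the same thing, so our own blot has to decide. If the control phospho-Smad2 band is too weak, I'll repeat with 50 pg of Smad2 RNA in all groups.

If phospho-Smad1/5/8 drops and phospho-Smad2 stays level, I can keep the dose and the ordinary reading.

If both drop, I'll dilute the RNA in steps and follow both bands, with the onset of Smad2 suppression as my ceiling. I can't count on that working, because every dose that affects BMP might affect both pathways.

Should dilution fail, I can describe tBRII as a dual inhibitor, but that won't tell us what to clone. I'll therefore move to drugs, treating reporter caps with vehicle, 20 µM dorsomorphin for BMP, 100 µM SB431542 for Activin/Nodal, or both. I'll blot again to confirm that each drug lowers its target and mostly leaves the other alone.

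I have little room to raise either concentration. Dorsomorphin cuts Smad2 activity at 30 µM and is lethal to cells at 40 µM. SB431542 leaves phospho-Smad1/5/8 intact at 50 µM, trims it at 100 µM and lowers it substantially at 200 µM.

I'll start the mutagenesis only if the reporter falls under a treatment that lowers phospho-Smad1/5/8 while sparing phospho-Smad2. If it falls only when both are down, I'll report that and hold off on cloning.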